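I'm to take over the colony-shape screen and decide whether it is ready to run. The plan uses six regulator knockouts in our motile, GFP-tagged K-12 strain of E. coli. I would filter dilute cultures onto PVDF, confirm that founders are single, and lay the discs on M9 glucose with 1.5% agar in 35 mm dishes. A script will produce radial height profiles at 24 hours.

The script assumes that cells stay where growth pushes them. What ensures that? I'd say the hard agar, except that there is a membrane in between. A barrier to movement is no use if the things it should stop are somewhere else, and if they stray while multiplying, no two populations will take the same shape.

My cells have flagella and can move on PVDF, perhaps through a film of moisture. The colonies will be irregular, the script will average them regardless, and I could dismiss weak regulators as having no phenotype.

So it isn't ready, because the agar won't immobilize cells on the filter. I'll delete fliC in the tagged parent, remake the six knockouts there, and use that parent as the control. The phase-variable adhesins can stay, since symmetry doesn't require losing them. I'll start the screen once a 24-hour pilot beside the wild type confirms circular ΔfliC outlines and matching profiles in all directions.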